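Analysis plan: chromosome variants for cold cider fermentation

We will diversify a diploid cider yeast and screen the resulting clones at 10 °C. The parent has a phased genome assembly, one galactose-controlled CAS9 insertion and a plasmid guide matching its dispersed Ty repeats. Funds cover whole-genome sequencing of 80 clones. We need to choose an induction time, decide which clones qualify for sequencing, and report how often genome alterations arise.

We will induce for three hours, transfer to glucose and accept clones whether or not they retain CAS9. Days of induction would probably reduce survival about a thousandfold for a similar yield. The likely explanation is that repeat cutting itself eliminates CAS9 in some cells, which then survive with the few changes already made.

After curing the guide plasmid, we will genotype CAS9 and sequence each clone. We will score rearrangements and loss of heterozygosity, listing aneuploidy apart. A terminal deletion paired with a terminal duplication will count as one candidate, to be confirmed with long reads.

The rate will be total events divided by pulsed clones, assuming that the events arose in one division. This is approximate because Cas9 may linger.

Our working expectation is about three alterations per clone, but it has a narrow basis and may not transfer to cider yeast. We will therefore begin with ten pulsed and ten continuously induced clones. For the latter, we will list the selected CAS9 loss separately and report no rate, because their effective exposure is unknown.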